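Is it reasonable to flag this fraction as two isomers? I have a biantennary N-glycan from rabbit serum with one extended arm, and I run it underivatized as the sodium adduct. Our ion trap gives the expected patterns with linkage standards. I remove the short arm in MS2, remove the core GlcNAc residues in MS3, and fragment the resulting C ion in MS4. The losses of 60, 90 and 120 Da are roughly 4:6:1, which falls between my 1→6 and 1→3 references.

A rushed call would invent a second isomer if your last cleavage had removed the 3-arm, since pure 1→6 gives about 4:6:1 by that route. You removed the core last, though, so that explanation is ruled out and your normal comparison holds. For your ion, 1→6 should give about 5:3.5:1, with ±1 on the middle term, while 1→3 should make the 90 Da loss at least five times each of the others. Yours is well above the first and well short of the second. Yes, flag it as a likely mixture.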